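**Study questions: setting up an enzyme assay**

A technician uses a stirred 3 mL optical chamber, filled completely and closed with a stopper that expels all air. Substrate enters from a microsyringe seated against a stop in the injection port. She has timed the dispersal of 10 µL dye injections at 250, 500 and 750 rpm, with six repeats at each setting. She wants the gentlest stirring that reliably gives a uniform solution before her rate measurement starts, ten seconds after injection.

**1. What is the usual way to choose, and when is it flawed?**

One compares mixing times across speeds and takes the lowest that meets the deadline. This is incomplete when drops fall into a few millilitres of liquid. Several centimetres of fall can rival twice the stirrer speed, yet do little under weak stirring, so both variables must then be examined together.

**2. Does that concern apply to her chamber?**

It does not. The chamber has no air space, so substrate passes directly from the needle into liquid, always at the same point. There is no falling drop, and her existing speed series is the appropriate experiment.

**3. How should she reach a decision?**

She should inspect the six times at each setting and calculate their mean and standard deviation. She then chooses the slowest setting whose repeats all finish before ten seconds, with a margin that is comfortable relative to their spread. A run with enzyme will confirm that the trace is smooth when measurement begins. If no setting qualifies, she should test faster stirring.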